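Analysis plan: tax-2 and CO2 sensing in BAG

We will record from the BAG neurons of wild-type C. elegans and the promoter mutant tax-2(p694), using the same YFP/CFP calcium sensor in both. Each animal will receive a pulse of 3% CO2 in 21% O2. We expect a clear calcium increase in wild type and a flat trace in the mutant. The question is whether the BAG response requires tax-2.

We considered whether a null strain should be added. A promoter allele can mislead when part of a response survives, because the surviving part then looks independent of the gene. This happens in AFD neurons, where the late rise during CO2 grows in p694 but is missing from recordings of the null.

Our recordings are from BAG, where p694 abolishes the response. There is therefore no surviving component to misread. Even if the allele left some gene function, losing the response would still show that the gene is needed.

We will image 10–20 animals per genotype over several days, alternating mutant and wild type at matching settings. For each animal we will calculate (Rf − R0)/R0, where R0 is the mean YFP/CFP ratio before onset and Rf is the mean during CO2. Both windows will be fixed in advance, and each animal will count as one observation.

The comparison will use p694 and wild type alone. Loss of the response in the mutant will be reported as showing that BAG needs tax-2 to respond to CO2.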